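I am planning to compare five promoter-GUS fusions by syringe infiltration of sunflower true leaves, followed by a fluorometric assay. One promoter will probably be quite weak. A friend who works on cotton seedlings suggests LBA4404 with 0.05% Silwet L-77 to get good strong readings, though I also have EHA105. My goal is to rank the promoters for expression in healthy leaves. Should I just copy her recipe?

Test it first, because strong readings can come with stress that would spoil your ranking. In immersed cotton cotyledons, LBA4404 can deliver about four times the activity of EHA105, but it also induces a wound marker more. Silwet raises both there, whereas 0.01% Tween 20 improves signal without adding to the marker. None of this is established for syringe-infiltrated sunflower leaves.

Make EHA105 with Tween your first attempt, and run LBA4404 beside it at the same density and harvest time. In each strain, include your weak promoter, 35S intron-GUS and a promoterless control. Add mock infiltrations, and use at least three plants per treatment. Subtract the matching promoterless activity, and measure a sunflower wound-responsive transcript by qRT-PCR relative to the mocks.

If the weak promoter rises above background with EHA105, you are done choosing. If it does not, adopt LBA4404 provided that it lifts your promoter and 35S by similar factors, with marker induction you can tolerate. If it lifts yours alone, which hints at a response to infection, or fails to lift yours, stick with EHA105.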